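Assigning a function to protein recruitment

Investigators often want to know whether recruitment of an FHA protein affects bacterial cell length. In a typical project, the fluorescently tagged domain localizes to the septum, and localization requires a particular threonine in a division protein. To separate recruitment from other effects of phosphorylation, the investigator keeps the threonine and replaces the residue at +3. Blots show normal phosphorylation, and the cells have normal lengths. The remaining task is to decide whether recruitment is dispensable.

That conclusion requires a mutant that actually loses recruitment. Changing +3, or even the whole local motif, may only weaken it. The domain may also contact a distant surface, or the substrate may dominate the accessible phosphothreonine pool.

First image the domain in the mutant, using the threonine-to-alanine strain as the negative control in the same medium. If septal signal persists, normal length says little about whether recruitment is needed.

To find a better mutant, model the domain with the complete phosphoprotein and with a non-recruiting substrate. Compare interfaces and predicted aligned errors, and select contacts unique to the true partner. Mutate the substrate side, the domain side, and both. Measure localization while confirming unchanged phosphorylation and domain abundance, and exclude aggregation. In parallel, compare domains with different peptide preferences. Convergence on one substrate suggests that availability contributes.

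Support for secondary contacts is still limited, and disrupting one may remove only part of the signal. Interpret cell length as a test of dispensability only after verifying that the full FHA protein has lost recruitment while phosphorylation remains.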